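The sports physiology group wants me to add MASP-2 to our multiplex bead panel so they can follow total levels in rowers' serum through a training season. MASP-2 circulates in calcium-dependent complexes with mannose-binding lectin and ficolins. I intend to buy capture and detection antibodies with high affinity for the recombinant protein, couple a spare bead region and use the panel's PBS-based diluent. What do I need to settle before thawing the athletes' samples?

The main thing to settle is whether this pair needs EDTA to see MASP-2 in serum. A good recombinant curve won't answer that. With the related protease C1r, there are two nanobodies that each bind purified C1r/C1s tightly in calcium, yet their sandwich ELISA reads untreated serum as negative. They detect it in serum at 1:100 with 5 mM EDTA, and in EDTA plasma. My antibodies might have no such need, but if they do, I could reject a useful pair or report falsely low levels.

First, I'll prepare the panel diluent with and without 5 mM EDTA, at matching pH.

Second, I'll make up three materials in each diluent: pooled serum, MASP-2-depleted serum and recombinant MASP-2 on the rising part of its curve. Both sera will be at the panel's usual dilution, since 1:100 suits C1r and need not suit a scarcer protein.

Third, I'll run all six combinations in duplicate on one plate, alongside diluent blanks. I'll use the full bead mix so that I can also see whether EDTA disturbs the other analytes.

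Fourth, I'll compare the fluorescence. EDTA passes if the pool reads higher with it, the depleted serum stays close to blank and the recombinant protein is still detected. A rise in depleted serum would point to background, and losing the recombinant signal would mean that the treatment harms the assay.

Fifth, in whichever diluent I choose, I'll check spike recovery and confirm that serial dilutions give the same corrected concentration. Getting a signal is not enough to report total MASP-2.

If EDTA fails, I'll keep our present diluent and investigate any weak signal through bead coupling, antibody pairing and sample dilution. If it passes, it goes into the standards, controls and rowers' samples alike, with MASP-2 in separate wells should the rest of the panel not tolerate it.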